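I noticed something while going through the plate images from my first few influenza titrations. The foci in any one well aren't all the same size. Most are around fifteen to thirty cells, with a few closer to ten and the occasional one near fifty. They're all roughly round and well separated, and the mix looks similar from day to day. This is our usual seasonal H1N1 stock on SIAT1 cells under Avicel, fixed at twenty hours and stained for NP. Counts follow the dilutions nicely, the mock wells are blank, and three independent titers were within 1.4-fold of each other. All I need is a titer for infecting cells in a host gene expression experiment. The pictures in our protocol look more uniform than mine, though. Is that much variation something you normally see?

Yes, that's normal, and your titer is fine to use. Foci of mostly fifteen to thirty cells, with a few near ten or fifty, are what you'd expect from influenza at twenty hours. Infections don't all start at the same moment, and individual cells release very different amounts of virus, so a small head start becomes a visible difference after a round or two of spread. A fivefold range in cell number is also only a little over twofold in diameter, and protocol pictures tend to be chosen for their tidiness.

The things that matter for a titer all look good. Your foci are round and separate, the counts follow the dilutions, the mocks are blank, and agreement within 1.4-fold across three independent titrations is good for this assay. I wouldn't change the protocol or plaque purify the stock.

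Count each distinct focus as one, whatever its size, and take the geometric mean of your three titers. The volume of stock you need is the MOI multiplied by the number of cells, divided by the titer in FFU/ml. Count a spare well on the day, and use a fresh aliquot from the same batch.

For the expression experiment, an MOI of 3 to 5 is usual if you want nearly every cell infected in one synchronous round, and treat the mocks with matching medium and washes. If you're using cells other than SIAT1, such as A549, the same dose may infect a different fraction, so stain a parallel well for NP at about eight hours to see what you actually achieved.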